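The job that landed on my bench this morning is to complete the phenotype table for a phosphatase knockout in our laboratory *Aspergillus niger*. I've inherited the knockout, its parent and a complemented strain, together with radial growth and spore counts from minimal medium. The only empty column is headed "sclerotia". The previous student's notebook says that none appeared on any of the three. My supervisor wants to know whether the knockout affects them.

I should pour dedicated plates of malt extract agar with 1% (v/v) Triton X-100, spread 25–100 conidia on each, and count sclerotia per well-separated colony after six days at 30°C. Our parent ordinarily makes practically none, so those old blanks couldn't reveal a defect. The detergent can make it produce them abundantly, but not on minimal or complete medium, so I have to change the base as well. I'll plate all three strains together and trust a knockout zero only if it grows adequately and the parent beside it responds.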